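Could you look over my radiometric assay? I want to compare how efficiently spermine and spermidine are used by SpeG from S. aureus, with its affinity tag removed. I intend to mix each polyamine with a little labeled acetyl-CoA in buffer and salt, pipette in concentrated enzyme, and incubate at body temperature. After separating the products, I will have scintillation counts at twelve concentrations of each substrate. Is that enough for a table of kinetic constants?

Change the reaction before spending any label. With a thiol readout, this enzyme appears over a thousand times more efficient when it meets polyamine beforehand and is assayed with detergent, at a lower temperature, with far less protein and more acetyl-CoA. Its spermine response also becomes hyperbolic, and its spermidine response less cooperative. A table from your setup could largely reflect the protocol.

Nobody has established which change is responsible, so make them together. Keep the protein at −80 °C with 4 mM of the polyamine to be tested, in 70 mM Bicine pH 8.0, 40 mM NaCl and 0.01% Triton X-100. Use about 1 nM final monomer for spermine and 2.5 nM for spermidine, counting carried-over polyamine. Add labeled acetyl-CoA last, to 1 mM total, and incubate for five minutes at 22 °C.

Since your detection differs, confirm that counts exceed blanks and rise linearly with time. Run enzyme stored without polyamine under the same conditions to see what pre-incubation contributes. Build the table from the combined protocol, and state the conditions and mixing order beneath it.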